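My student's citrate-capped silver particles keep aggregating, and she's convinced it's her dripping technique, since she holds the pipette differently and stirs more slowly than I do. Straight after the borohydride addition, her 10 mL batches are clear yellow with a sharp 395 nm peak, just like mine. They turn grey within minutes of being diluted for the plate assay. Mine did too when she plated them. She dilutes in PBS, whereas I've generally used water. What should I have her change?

Have her dilute in water instead of PBS. Her dripping and stirring are fine: the sharp 395 nm peak shows that she makes good particles, and yours also went grey when she plated them. Citrate-capped silver is kept apart by charge repulsion, which the roughly 150 mM salt in PBS screens almost completely.

To confirm it, have her split one batch and dilute half in water and half in PBS, by the same factor on the same plate. The water wells should stay yellow, while the PBS wells turn grey, lose the 395 nm peak and gain a broad tail at longer wavelengths. That should also restore her confidence. If the water wells change too, add the other assay components one at a time to find the culprit.

If the assay needs pH control, try about 2 mM phosphate or 5 mM HEPES at pH 7.4, without added saline. Remember that it is the final salt concentration in the well that counts, so particles diluted in water can still aggregate on meeting broth or culture medium.

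If it needs physiological salt, coat the particles first. Incubating with BSA at about 1 mg/mL for 30 minutes before adding PBS is an easy starting point. Where protein would interfere, try PVP at 0.1 to 0.5%, or an overnight incubation with 5 kDa thiolated PEG for more robust protection. Coatings can alter silver release and biological activity, so use the same one throughout and include a coating-only control.

Before the next full plate, have her check the spectrum in the complete assay mixture at the start and end of the incubation. A red shift of a few nanometres after coating is normal, whereas marked broadening means they are still aggregating.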